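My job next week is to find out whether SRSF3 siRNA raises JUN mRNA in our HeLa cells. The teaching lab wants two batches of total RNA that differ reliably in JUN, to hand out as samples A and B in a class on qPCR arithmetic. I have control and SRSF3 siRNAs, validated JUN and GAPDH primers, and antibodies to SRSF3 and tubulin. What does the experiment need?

Above all, I need to compare knockdown and control side by side in independent transfections, because the whole job is to find out whether there is a reproducible difference.

I do remember that SRSF3 knockdown in HeLa also lowers the NEXT proteins, which help the nuclear exosome degrade RNA. That would matter if I meant to claim that SRSF3 itself targets JUN for decay. But the students will only calculate a ratio between two tubes. A rise serves them equally well by any route, so the ordinary knockdown experiment is all I need.

I'll set up three transfections on separate days, each with control and SRSF3 siRNA at 20 nM. I'll match cell density and medium changes between the paired dishes, since JUN responds quickly to serum and stress. After 72 hours I'll harvest each pair together, keeping some cells for protein.

The western will have equal protein in each lane and be probed for SRSF3 and tubulin, which tells me whether the transfection worked.

I'll extract total RNA, treat it with DNase, and reverse transcribe equal amounts. JUN has no introns, so my usual reactions without reverse transcriptase are how I'll spot genomic DNA. Then I'll run JUN and GAPDH in technical triplicate, with no-template wells.

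For each sample, ΔCt is the JUN Ct minus the GAPDH Ct. Subtracting the control ΔCt from the knockdown ΔCt gives ΔΔCt, and the fold change is 2^(−ΔΔCt). I'll judge consistency across the three transfections, treating each as one replicate.

If JUN rises each time by clearly more than the pipetting scatter, I'll report that SRSF3 knockdown raises its level. Then I'll pool the RNA by treatment, measure the pools for the answer key, and aliquot them as A and B.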